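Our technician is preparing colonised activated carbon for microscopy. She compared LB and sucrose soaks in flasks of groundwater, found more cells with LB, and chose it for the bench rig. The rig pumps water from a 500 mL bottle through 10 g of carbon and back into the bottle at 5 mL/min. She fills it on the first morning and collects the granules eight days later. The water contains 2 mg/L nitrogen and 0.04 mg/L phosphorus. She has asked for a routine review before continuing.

Her choice is sound. Flask rankings become unreliable when the real system receives a continuing supply of fresh water, because the accumulated nitrogen and phosphorus can let a sucrose preload outgrow LB. This rig has a pump, but it returns the same half litre to the bed throughout the run. In terms of mineral supply, it is another closed flask.

The relevant volume is therefore the bottle's contents, however many times they circulate. Multiplying concentration by 0.5 L and dividing by 10 g gives 0.1 mg nitrogen and 0.002 mg phosphorus per gram. Full use of 10 mg of sugar carbon would call for around 1.2 mg and 0.26 mg. Nitrogen is about tenfold short and phosphorus about a hundredfold short, and faster pumping would change neither figure. A medium that carries both elements is appropriate.

She should go ahead with LB and check colonisation in the ordinary way, by counting cells per dry gram against unloaded carbon after identical sonication. The substrate screen does not need repeating for this rig.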